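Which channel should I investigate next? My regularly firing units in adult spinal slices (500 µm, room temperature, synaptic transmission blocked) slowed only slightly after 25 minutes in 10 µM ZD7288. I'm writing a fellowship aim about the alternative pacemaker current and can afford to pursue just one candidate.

Keep Ih as your candidate for now. In your preparation, ZD7288 may need 70–90 minutes to remove nearly all of it, so firing at 25 minutes rules out very little. Repeat with a 90-minute application and compare the last five minutes with the pre-drug rate. Because that duration is only loosely established, it is better still to voltage-clamp Ih at the same depth, temperature and flow, and wait until 1 − I(t)/I(baseline) levels off near one. Build the aim around another current if firing survives that exposure.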